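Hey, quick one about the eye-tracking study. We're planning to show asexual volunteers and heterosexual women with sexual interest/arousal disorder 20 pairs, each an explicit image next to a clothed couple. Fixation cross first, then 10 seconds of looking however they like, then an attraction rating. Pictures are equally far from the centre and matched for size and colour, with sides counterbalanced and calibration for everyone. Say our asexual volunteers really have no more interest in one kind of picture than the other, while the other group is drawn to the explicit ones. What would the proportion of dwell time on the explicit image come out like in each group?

The tracker records where the eyes point, so in principle someone could attend to the explicit picture peripherally without fixating it. For that to matter, your asexual volunteers would have to keep it up across 20 ten-second trials. Peripheral vision gives poor detail, and people who are free to look move their eyes to whatever interests them, so dwell time should follow interest well here.

I'd expect the asexual group to average about 0.5 of their picture-viewing time on the explicit image, with individuals scattered on either side. The women with sexual interest/arousal disorder should come out above 0.5, perhaps 0.6 to 0.7 as a rough guess, depending on how strongly they're drawn.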